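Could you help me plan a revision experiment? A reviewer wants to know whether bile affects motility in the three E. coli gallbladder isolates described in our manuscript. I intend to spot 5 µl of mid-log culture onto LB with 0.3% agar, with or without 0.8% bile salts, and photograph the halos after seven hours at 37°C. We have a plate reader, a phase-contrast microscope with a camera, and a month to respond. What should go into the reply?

The standard comparison uses the same agar percentage on both sides, and its flaw is the assumption that this gives the same gel. Your dose of bile can make 0.3% LB agar less firm, and halos on such plates can be wider.

Would a wider halo come from the gel or from the cells? My guess is that easier passage through a weak gel would contribute, although surface wetting or altered swimming could also do it. Diameters alone cannot tell these apart, so work in this order.

1. Before growing anything, pour both media to equal depth and bring them to 37°C. Place identical small beads on the uninoculated gels and measure how far they sink in a fixed time. This decides the rest of the design.
2. If the depths agree, keep your recipe. If the bile gel is softer, try a series of bile plates with small additions of agar above 3 g/L, and look for one that matches the control. Choose by bead depth only, since choosing by halo size would cancel the difference the reviewer is asking about.
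3. Spot each isolate on control, unadjusted bile and any matched bile plates, using independent cultures as replicates. Photograph them all at seven hours. Extra spread that vanishes on matched plates makes softening the likely cause.
4. Use the plate reader to compare growth rates with and without bile, because growth also contributes to a halo.
5. Film each isolate in broth with and without bile, and measure speed and motile fraction. This keeps the exposure and removes the gel, but it misses chemotaxis.

Send the reviewer the bead measurements alongside the halos. Claim a motility change only if the growth and swimming data back it, and otherwise describe any widening as increased spreading whose cause remains unsettled.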